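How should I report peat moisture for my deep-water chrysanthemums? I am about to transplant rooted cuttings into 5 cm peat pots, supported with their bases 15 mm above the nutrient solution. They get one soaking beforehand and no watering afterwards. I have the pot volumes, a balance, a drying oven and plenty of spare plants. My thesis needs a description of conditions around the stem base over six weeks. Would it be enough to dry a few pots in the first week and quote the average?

Sort the pots by how their roots meet the solution, and measure each group both early and after establishment. Wet, parallel roots stick together and form a wick. As few as three can hold a pot above 70% water by volume, so peat that is dry in week one may be very wet later. Your early average could be 40 percentage points too low.

The lift is easily achieved. Capillary rise is roughly h = 15/r, with both lengths in millimetres, so a wettable channel of radius 0.5 mm raises water 30 mm, twice your gap.

1. Write down the gap and pot height, and view the roots where they hang. Raising a pot can make them clump.
2. Count pots with no roots in the liquid, with separate roots, and with an unbroken wet bundle. This distinction matters most.
3. Expect the first group to dry, perhaps below 30%, and the last to hold about 70% or more. Give the middle group no value until you measure it. Plentiful roots do not guarantee a wick.
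4. On both occasions, weigh pots from each group without their shoots, oven-dry them and reweigh. Percent water is 100 × grams lost / pot volume in cubic centimetres.
5. Present the frequency and moisture of each group, and say whether roots formed a capillary connection.
6. Tease apart the bundles under a few spares, and watch whether they dry compared with intact ones.

Compare plant weights between groups too, since sodden peat holds little air, although compaction could also explain growth differences.

The percentages come from limited observations, and not every pot necessarily ends up wet. Expect less wicking if the gap widens or your peat turns water-repellent. Also avoid overfilling the tank, since contact wets pots regardless of their roots.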